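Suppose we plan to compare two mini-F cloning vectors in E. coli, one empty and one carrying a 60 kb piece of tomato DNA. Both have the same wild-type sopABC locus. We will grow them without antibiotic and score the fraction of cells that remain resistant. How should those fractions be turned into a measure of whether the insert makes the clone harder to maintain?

Retention data reflect what the whole plasmid tolerates. With net fractional loss L per generation, each doubling multiplies the carrier fraction F by 1 − L. Thus F(g) = F(0)(1 − L)^g, and L = 1 − [F(g)/F(0)]^(1/g).

Because mini-F tolerates SopB mutants that stimulate SopA's ATPase poorly, a small L conceals their weakness, and grading them takes sopAB expressed at a raised level from another plasmid. Both vectors here encode wild-type Sop proteins, so there is no weakened allele to conceal. Measure each vector as built and compare the two values of L directly.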